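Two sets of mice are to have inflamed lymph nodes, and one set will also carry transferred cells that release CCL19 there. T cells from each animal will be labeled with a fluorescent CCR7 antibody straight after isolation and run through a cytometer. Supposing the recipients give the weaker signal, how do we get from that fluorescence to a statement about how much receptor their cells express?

Stain every sample twice, after a brief acid wash and after an otherwise identical neutral wash.

To see why, write the signal above background as S = kR(1 − f), where R is surface receptor, f is the fraction hidden from antibody, and k is a staining constant. The ratio between groups equals their receptor ratio only if f is equal. In inflamed mouse nodes, extra CCL19 occupies CCR7 and raises f, so S falls.

Low pH releases ligand, pushing f toward zero, and largely closes the gap. Use 0.2 M acetic acid with NaCl, confirming the salt against an established stripping protocol (0.5 M is conventional, although 0.5 mM is given for this method). Try 15–60 seconds on ice first, then neutralize, block Fc receptors and stain.

Recycling of internalized receptor could also raise R during handling, which is why the neutral aliquot is handled identically. Results vary among laboratories, so check your own pairs. Expect acid alone to lift recipients toward controls. If it does, report both measurements and attribute the recovered signal to masking.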